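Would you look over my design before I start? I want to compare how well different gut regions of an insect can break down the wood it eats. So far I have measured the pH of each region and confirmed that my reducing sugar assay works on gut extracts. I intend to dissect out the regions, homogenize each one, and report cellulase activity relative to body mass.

Add a separation before homogenizing. Slit each region in cold buffer at its own pH, open the midgut's peritrophic membrane, and gently wash the contents into their own tube. Keep every wood particle and extract its bound enzymes too. Base your comparison on the contents, and list wall activity separately.

Your current design credits the midgut with tissue enzymes that probably cannot reach solid food. These can make up most of its activity, enough to hide a hindgut lead regardless of normalization. How often this happens is uncertain, so calculate contents/(contents + wall) for each region. Similar shares would justify using whole segments.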